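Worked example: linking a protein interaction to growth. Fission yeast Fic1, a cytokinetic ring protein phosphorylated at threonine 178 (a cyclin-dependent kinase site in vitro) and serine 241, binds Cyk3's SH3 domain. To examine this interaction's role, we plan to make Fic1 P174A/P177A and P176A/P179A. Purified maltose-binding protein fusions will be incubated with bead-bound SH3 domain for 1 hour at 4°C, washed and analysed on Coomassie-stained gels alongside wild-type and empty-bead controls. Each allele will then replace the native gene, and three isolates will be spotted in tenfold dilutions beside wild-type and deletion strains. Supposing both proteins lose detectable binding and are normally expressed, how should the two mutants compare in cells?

Your two alleles look like independent ways of removing the same interaction, but lay out the residues: P174, X175, P176, P177, T178, P179. Cyclin-dependent kinases need a proline immediately after the phosphorylated residue, so P179A destroys the T178-P179 motif. P176A/P179A should therefore lose most or all proline-directed phosphorylation at T178 as well as Cyk3 binding. P174A/P177A keeps the motif. Its substitutions might adjust kinase efficiency, but probably far less.

Your controls would not reveal this difference. The fusions, assuming bacterial expression, lack this phosphorylation, so the pull-down can give identical results for both. Normal expression says nothing about phosphorylation, and three isolates will all carry the same extra defect. The kinase assignment comes from in vitro work, but T178 is phosphorylated in the protein, and any other proline-directed kinase would also need P179. Serine 241 remains available and may soften the consequences, although you cannot assume it substitutes for T178.

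The spotting assay also limits what you can see. Modest cytokinesis or polarity defects can leave colony growth unchanged across tenfold dilutions. If your deletion grows like wild type, matching spots from the two mutants will tell you little about either function.

You therefore should not treat them as equivalent in cells. P174A/P177A is the cleaner test of Cyk3 binding, while P176A/P179A should behave as a binding mutant combined with a T178 phosphorylation mutant. Whether that visibly changes growth needs testing, and they may well spot alike, but a phenotype peculiar to P176A/P179A would point first to lost phosphorylation. Add T178A alone and P174A/P177A/T178A, checking whether the latter matches P176A/P179A. Compare phosphorylation on Phos-tag gels, ideally in an S241A background, and score septation and growth polarity or use a sensitised background in which the deletion has a clear phenotype.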